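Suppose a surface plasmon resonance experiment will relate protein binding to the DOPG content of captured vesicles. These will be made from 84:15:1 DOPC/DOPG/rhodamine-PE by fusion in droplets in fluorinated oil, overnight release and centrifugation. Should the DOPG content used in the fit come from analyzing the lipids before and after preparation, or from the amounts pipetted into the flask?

Analyze the lipids. A lipid starting at fraction xᵢ with relative retention rᵢ finishes at fᵢ = xᵢrᵢ/Σ(xⱼrⱼ), so pipetted fractions hold only when retentions are equal. Here, DOPC and dye are retained about a third as well as DOPG, giving 15/(15 + 85/3), or roughly 35% DOPG.

In LC-MS/MS with internal standards, dividing final by initial standardized signal cancels each lipid's response factor. Normalizing to DOPG then gives rᵢ.

Inverting for targets tᵢ gives xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). This assumes constant retention, so pilot any new recipe, rechecking composition, size and yield. Fit using the measured fraction.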